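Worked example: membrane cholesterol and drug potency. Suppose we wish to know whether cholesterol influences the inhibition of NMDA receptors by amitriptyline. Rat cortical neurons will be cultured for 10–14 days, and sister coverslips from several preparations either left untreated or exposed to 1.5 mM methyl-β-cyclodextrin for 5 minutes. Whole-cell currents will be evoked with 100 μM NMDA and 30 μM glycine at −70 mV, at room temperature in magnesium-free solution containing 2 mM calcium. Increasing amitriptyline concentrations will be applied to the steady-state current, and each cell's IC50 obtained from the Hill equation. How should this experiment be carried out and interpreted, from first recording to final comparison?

I first ask whether cyclodextrin could shift potency by injuring the neurons or extracting other lipids. It can do both, but 1.5 mM for five minutes is mild, and cholesterol is its preferred target. Injury would have to distort fractional inhibition in cells that still seal well and give stable currents. That seems unlikely, and merely having smaller currents would not shift a normalized curve.

Cyclodextrin can also bind amitriptyline, lowering its free concentration. That would matter if they shared the bath, but thorough washing should leave far too little to affect micromolar drug.

I also wonder about drift, since prolonged NMDA exposure in 2 mM calcium produces desensitization and rundown that could pass for inhibition. The plateau would have to keep falling appreciably during dosing, which agonist-only recordings and washout will reveal. Stable calcium-dependent desensitization is different, because it may be part of how cholesterol affects the drug's action.

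I would go ahead, alternating untreated and treated sister coverslips, washing out the cyclodextrin and recording within a short, consistent interval, before cholesterol recovers. I would use one cell per coverslip, keep pipette calcium buffering identical, and monitor leak and series resistance. After recording the peak and plateau, I would let each amitriptyline concentration reach equilibrium, span the full inhibition curve and check recovery, allowing for slow unblocking. I would normalize to each cell's drug-free plateau, fit its IC50 and Hill slope, and compare log IC50 values with preparation as a blocking factor.

A higher IC50 after treatment would indicate that cholesterol supports inhibition, a lower one that it opposes inhibition, and a tight interval around no change that this degree of depletion matters little. Cholesterol repletion would strengthen the attribution. Any shift would describe potency under these conditions, and could arise through altered gating or calcium handling without any change in binding affinity.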